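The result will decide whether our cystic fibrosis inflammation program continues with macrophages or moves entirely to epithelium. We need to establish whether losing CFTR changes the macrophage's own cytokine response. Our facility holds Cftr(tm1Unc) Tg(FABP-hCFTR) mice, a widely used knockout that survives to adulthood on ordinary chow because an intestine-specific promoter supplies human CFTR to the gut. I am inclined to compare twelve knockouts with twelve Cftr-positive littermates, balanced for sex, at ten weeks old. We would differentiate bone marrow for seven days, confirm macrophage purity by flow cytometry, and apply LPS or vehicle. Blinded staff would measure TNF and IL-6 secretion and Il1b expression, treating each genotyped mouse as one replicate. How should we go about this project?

Because a negative result would end the macrophage work, I need the knockout cells to be truly without CFTR. The tm1Unc allele disrupts the mouse gene, but the rescue transgene puts a functional human copy into every cell, including marrow. Only its promoter keeps it quiet there, and a promoter fragment inserted at a foreign genomic site can leak outside its intended tissue.

Would a small leak matter? Macrophages normally express very little CFTR, so expression that looks trivial beside intestine could equal their native level. Human CFTR evidently works in mouse cells, since it rescues the gut. Both groups could therefore have functional channels and similar cytokine responses even if CFTR matters. Neither genotyping nor flow cytometry would expose that. I do not know that these macrophages express the transgene, but I cannot assume silence.

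The knockout also affects the whole animal, and residual gut inflammation could prime marrow progenitors. Seven days of differentiation in common medium removes most immediate host influences, while gut correction and littermates reduce the differences further. Some imprinting could persist, but too little to make me redesign this.

LPS can drive cytokines toward a ceiling, though ordinary dose selection handles that. Twelve mice per group gives about 80% power for a difference of 1.2 standard deviations, which is reasonable for an effect large enough to sustain a program. Neither worries me much.

My decision is to keep the littermate design, with one check before committing the cohort. Test differentiated macrophages from a few knockouts, with and without LPS, for human CFTR RNA by species-specific RT-qPCR. Use transgenic intestine as the positive control and native Cftr in control macrophages as the scale, including reactions without reverse transcriptase because transgene DNA can mimic its transcript. If it is silent, proceed. If it is expressed, switch to transgene-free knockouts or a myeloid deletion, since a null result from these mice could not justify abandoning macrophages.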